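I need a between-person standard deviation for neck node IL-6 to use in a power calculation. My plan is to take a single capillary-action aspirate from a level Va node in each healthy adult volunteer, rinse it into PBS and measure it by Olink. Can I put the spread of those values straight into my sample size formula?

Change the collection first, because your spread will include sampling variation as well as biology. For this node and platform, profiles agree better between people, and give more signal, in the first flush of a second pass. A single pass could leave you planning around avoidable noise.

Have the operator make two ultrasound-guided entries into one node, each with an unused 23G needle. Collect the second needle's first 1 mL of ice-cold PBS on its own, centrifuge at 400 g for 5 minutes and keep the supernatant at −80°C. If it is red, write that down and retain it, since ordinary carried-over blood falls short of explaining these profiles. Put an identical needle, filled completely with that person's finger-prick blood, through the same procedure.

Scarce proteins agree less well across donors, and IL-6 may be scarce in resting nodes, so estimate its own spread. Check that it is detectable and higher than the blood control, or you cannot call its variation nodal. If it clears both checks, calculate your standard deviation from the second-pass values and collect the main study the same way.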